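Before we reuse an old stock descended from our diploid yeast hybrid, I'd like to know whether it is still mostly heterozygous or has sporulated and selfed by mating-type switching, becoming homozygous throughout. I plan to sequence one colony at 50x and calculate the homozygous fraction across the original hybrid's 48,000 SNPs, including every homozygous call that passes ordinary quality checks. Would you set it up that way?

Yes. Extra care is needed when counting individual homozygous tracts, as those with under ten SNPs sometimes include calls that the line's spores do not support. Your answer rests on 48,000 markers together, and a scattering of short runs cannot make a largely heterozygous genome look homozygous throughout.

Genotype the known sites and divide homozygous calls by all successful calls. Selfing of that kind will give a fraction close to one on every chromosome, while an intact hybrid will remain mostly heterozygous. Use all the calls as planned, with no tract filter.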